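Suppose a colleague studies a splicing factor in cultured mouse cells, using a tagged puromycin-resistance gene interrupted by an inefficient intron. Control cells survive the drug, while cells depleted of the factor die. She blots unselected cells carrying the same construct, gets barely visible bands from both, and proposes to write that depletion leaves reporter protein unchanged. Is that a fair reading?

Survival records whether cells withstand the drug, while a band records detectable protein. In fission yeast, weak reporters can separate strains by growth yet barely register on blots, which is reason to check these cells before claiming no change. She should blot both samples beside serially diluted extract from control cells carrying an efficiently spliced reporter. A clear control band with a weaker depleted band means keeping the construct. Clear, equal bands mean seeking another cause of death. If both remain faint with heavier loading, she should first try an intermediate intron, chosen from a graded series, for the blots.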